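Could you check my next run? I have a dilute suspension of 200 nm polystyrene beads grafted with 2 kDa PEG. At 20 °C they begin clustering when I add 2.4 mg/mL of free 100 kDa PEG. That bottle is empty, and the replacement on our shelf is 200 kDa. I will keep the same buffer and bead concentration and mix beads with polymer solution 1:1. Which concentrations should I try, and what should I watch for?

On PEG-grafted latex, short free PEG of 2–8 kDa can need 40–50 times the mass concentration of 100 kDa PEG to cause flocculation, far more than simple scaling predicts. The suspected reason is that small coils enter the grafted layer, which also masks their short-ranged attraction. Your replacement is 200 kDa, so its coils are even larger than the ones that already work. Ordinary scaling is the right starting point.

The hard-sphere depletion estimate puts the new onset at about 0.9 times the old one, and scaling by overlap concentration gives about 0.6 times. Expect roughly 1.4–2.2 mg/mL.

Prepare a 10 mg/mL stock and dilute it to twice each target. Test final concentrations of 0, 0.5, 1, 1.5, 2, 3 and 4 mg/mL at 20 °C, then refine around the first positive tube. Use microscopy or light scattering, because long chains give strings and branched clusters that may not settle. Allow between a day and two weeks for equilibration. Finally, confirm that the clusters disperse when diluted below onset.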